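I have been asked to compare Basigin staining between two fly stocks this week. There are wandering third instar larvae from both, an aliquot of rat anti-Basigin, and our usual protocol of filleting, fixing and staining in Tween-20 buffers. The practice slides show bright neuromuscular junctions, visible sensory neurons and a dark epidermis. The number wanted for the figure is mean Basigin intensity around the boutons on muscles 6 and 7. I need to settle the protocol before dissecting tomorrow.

Does that dark epidermis matter? Fixing first can hide epidermal Basigin even while neurons and junctions stain brightly. If I needed the epidermis, I would give live fillets the primary for 15 minutes before fixation. But my measurement is at the neuromuscular junction, where fixed tissue stains well, so the usual order stands. I will fix both stocks together, keep Tween-20 because this antibody reportedly needs it in place of Triton X-100, include a no-primary control, and image the boutons at identical settings.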